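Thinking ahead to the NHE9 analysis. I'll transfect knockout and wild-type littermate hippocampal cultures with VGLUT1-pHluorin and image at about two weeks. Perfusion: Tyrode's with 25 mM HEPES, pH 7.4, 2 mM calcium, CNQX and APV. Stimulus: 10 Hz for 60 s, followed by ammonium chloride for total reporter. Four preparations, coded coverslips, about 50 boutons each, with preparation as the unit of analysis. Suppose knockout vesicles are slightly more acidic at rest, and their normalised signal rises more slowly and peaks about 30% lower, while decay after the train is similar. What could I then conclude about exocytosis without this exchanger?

The signal during a train reflects reporter exposed by fusion minus reporter retrieved and requenched. Dividing by the ammonium chloride signal expresses this as a fraction of the total, accounting for differences in expression and bouton size.

One concern is that more acidic vesicles distort this scale. With a pKa near 7.1, pHluorin is already almost dark at rest. As a rough illustration, moving from pH 5.7 to 5.5 lowers fluorescence from about 6% to 4% of its value at pH 7.4. The gain on fusion therefore changes by only about 2%, in the direction of a larger knockout signal, and the ammonium response shares that change. Once a vesicle opens into 25 mM HEPES, its protons disperse far faster than the signal rises. Resting pH cannot plausibly explain a 30% deficit.

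A second concern is that faster retrieval or reacidification could lower the peak without any change in fusion. Even near steady state, removal would have to be roughly 40% faster to do this, which should noticeably shorten the decay after the train. Similar decay argues against it, as does a slower rise from the first seconds, when little reporter has been requenched. An acceleration confined to stimulation remains possible, but nothing here suggests it. Repeating the train in bafilomycin would test it directly.

The supported conclusion is that loss of NHE9 reduces evoked synaptic vesicle exocytosis, relative to the total labelled pool, during 10 Hz stimulation, with no evident change in post-stimulus retrieval and reacidification. The 30% figure describes net surface accumulation, so it only approximates the reduction in fusion. These data do not distinguish reduced calcium entry, lower release probability or a smaller recycling fraction, and they do not establish that the extra acidity itself causes the defect.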